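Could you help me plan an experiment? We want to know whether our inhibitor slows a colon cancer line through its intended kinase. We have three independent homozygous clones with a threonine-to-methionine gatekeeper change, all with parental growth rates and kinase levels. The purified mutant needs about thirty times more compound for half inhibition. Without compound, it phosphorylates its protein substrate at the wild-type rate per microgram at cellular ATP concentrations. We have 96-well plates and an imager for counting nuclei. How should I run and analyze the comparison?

The standard EC50 comparison suits your case. It becomes misleading when the substitution weakens the kinase, so that cells lean on a backup kinase that the compound may also inhibit. Your mutant phosphorylates a separate substrate at the normal rate and is present at normal levels. There is no shortfall to cover, so you can go ahead without inhibitors chosen to probe a backup.

1. Seed the parent and all three clones at the same density, low enough that untreated wells are still growing at the end of the assay.

2. Prepare about ten threefold dilutions of your inhibitor, extending from well below the parental EC50 to well above thirty times that value, if solubility permits. Keep the solvent concentration constant and include solvent-only wells.

3. Titrate an unrelated growth inhibitor alongside it, to reveal any general change in drug sensitivity acquired during cloning.

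4. Treat triplicate wells for about three doublings, count nuclei, and normalize each line to its own solvent control. Repeat on at least three separate days, adding runs if you need them to resolve a 1.5-fold shift.

5. Fit the curves and calculate R = EC50(mutant)/EC50(parent) for each clone in each run. Average the log ratios, take a 95% interval as the mean plus or minus t times its standard error, and transform back. If a clone never reaches half inhibition, report a lower bound.

6. Check that the clones agree, then interpret R. A value clearly above one, with no matching shift for the unrelated drug, supports growth inhibition through your kinase. The shift may be smaller than the enzyme's, because other targets can take over at high doses. A tight interval around one indicates that something else limits growth at those concentrations.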